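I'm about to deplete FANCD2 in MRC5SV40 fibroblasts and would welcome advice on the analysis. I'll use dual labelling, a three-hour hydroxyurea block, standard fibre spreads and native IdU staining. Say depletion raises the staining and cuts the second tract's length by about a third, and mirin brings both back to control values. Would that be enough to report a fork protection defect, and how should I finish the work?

Yes, that would support a fork protection defect, and your standard spreads would be the right assay.

Length becomes an unsafe guide when nascent single-stranded DNA increases while tracts remain full length. This happens in the same cell line when RAD52 is inhibited with epigallocatechin during hydroxyurea treatment. There you would compare an S1 nuclease digest, a mock digest and direct spreading before claiming protection. In your scenario, the second tract is already a third shorter without any digest, and mirin restores it. You would have detected the degradation directly.

Finish in the ordinary way. Confirm depletion by immunoblot, and use a second siRNA or an siRNA-resistant construct to check specificity. Run control and depleted cells with and without 50 µM mirin, including unstalled samples to check the starting ratios. Score coded slides, divide each second tract's length by that of its adjoining first tract, and compare the medians across independent experiments.

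If the pattern repeats, report mirin-sensitive nascent DNA degradation, consistent with MRE11 activity, from the conventional fibres.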